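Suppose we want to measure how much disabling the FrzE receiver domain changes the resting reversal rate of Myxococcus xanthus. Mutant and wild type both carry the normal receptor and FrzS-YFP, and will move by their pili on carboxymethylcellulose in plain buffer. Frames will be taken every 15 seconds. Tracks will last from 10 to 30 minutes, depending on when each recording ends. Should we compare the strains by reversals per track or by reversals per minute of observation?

Counting per track would confuse longer observation with more frequent switching. A cell watched for 30 minutes yields, on average, three times as many reversals as an identical cell watched for 10.

To derive the right measure, start with what the camera records. Apparent direction changes consist of true reversals and stick-slip movements. Keep moving cells, and count only the changes accompanied by a FrzS-YFP pole switch. This could miss very fast or incomplete switches, so apply the same rule to both strains.

Next, let a strain reverse at an average rate r. A track of duration t has an expected count of r × t. Adding over all tracks, the expected total count is r × T, where T is the total tracked time. With N reversals observed, the estimate is therefore r = N / T. Moving cells that never reverse still contribute their minutes to T.

Then form the ratio R = r(mutant) / r(wild type). Calculate it separately for each independent pair of cultures, and use the variation among those repeats to judge its uncertainty.

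Finally, ask whether R can be read directly as the effect of losing a brake. That reading fails under strong pathway drive. With a high dose of isoamyl alcohol or a hyperactive receptor, this mutant's reversals collapse, and an inhibitor can look like a required activator. Here the receptor is normal and the cells are in plain buffer, so drive is weak, and losing the brake raises output in the ordinary way. The question concerns only that resting state, so it needs neither a dose series nor additional strains.

Use reversals per minute of observation in the single planned condition, and read a ratio reliably above one as the effect of removing inhibition.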